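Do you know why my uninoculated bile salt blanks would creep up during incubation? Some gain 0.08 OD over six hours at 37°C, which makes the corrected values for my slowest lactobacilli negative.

The likeliest cause is bile salt slowly precipitating, especially with glycodeoxycholate or deoxycholate in a mildly acidic medium such as MRS. Calcium, magnesium and manganese encourage this, as does acidification by CO2. Condensation or bubbles come next if you use microplates, followed by contamination.

Incubate blanks with and without each salt, then inspect the ones that rise. Grains or haze that clear at pH 7.5 to 8 indicate precipitated bile acid. Drift in bile-free wells, particularly at the edges, suggests condensation or evaporation, so prewarm the plate and lid and fill the outer wells with water. Erratic jumps suggest bubbles, which reverse pipetting reduces. Microscopy and a streak plate will reveal contamination.

For precipitation, use fresh filtered stock, buffer all conditions with 100 mM MES at pH 6.5, and preincubate the medium to check that it stays clear. Subtract blanks matched for salt, concentration and time.

Even matched blanks can mislead, because growing lactobacilli change the pH and may deconjugate the salt. Your negative values mean growth is too small to resolve against that background, so report them as below detection and keep the raw readings. For the slowest strains, I'd compare colony counts at zero and six hours.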